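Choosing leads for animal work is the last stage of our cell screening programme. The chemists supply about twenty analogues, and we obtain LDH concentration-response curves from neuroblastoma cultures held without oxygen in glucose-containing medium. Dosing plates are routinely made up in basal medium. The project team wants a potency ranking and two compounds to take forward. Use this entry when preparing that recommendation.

A quick ranking may order the compounds by noise. Without serum, hypoxic neuroblastoma cells can remain almost unharmed, apparently because reduced protein synthesis saves ATP, so the curves may contain no rescue to fit.

1. Compare hypoxic and normoxic vehicle wells. Withhold the ranking if they barely differ.
2. Test both atmospheres with and without serum at 24, 48 and 72 hours to find substantial but incomplete injury. Reports conflict: the effect is established in just one line, and serum reduction increases hypoxic killing in some non-neuronal tumour lines.
3. Unless that test argues otherwise, repeat the curves on unstarved cells in 10% serum medium, pre-equilibrated for about 15 hours under 95% N₂/5% CO₂. This keeps energy demand high.
4. Fit percent release, 100 × (sample − blank)/(maximum − blank). Cell-free blanks remove serum LDH, and condition-specific Triton maxima allow for unequal growth.
5. Run 5 µg/mL cycloheximide alongside to confirm that rescue is possible.
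6. Measure protein synthesis before nominating leads, because general translation inhibitors may top the ranking.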